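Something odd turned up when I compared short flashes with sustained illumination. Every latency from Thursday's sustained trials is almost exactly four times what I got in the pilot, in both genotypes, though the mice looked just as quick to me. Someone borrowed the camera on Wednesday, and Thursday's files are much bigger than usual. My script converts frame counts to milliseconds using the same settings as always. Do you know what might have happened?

The camera was almost certainly left at four times your usual frame rate. If it recorded at 1,000 fps while your script assumed 250, for example, a 40 ms response would span 40 frames and be reported as 160 ms. That explains the identical factor in both genotypes, the bigger files and the normal-looking mice, and it means your data should be fully recoverable.

1. Confirm the rate. Compare a Thursday file with a pilot file in the camera software or with ffprobe or MediaInfo. Some high-speed cameras write the playback rate into the video header, so trust the acquisition log if they disagree, and ask the borrower what they changed.

2. Check it against something of known duration. If the stimulus light is visible, count the frames it stays on in a trial with a fixed length. A 500 ms pulse covers 125 frames at 250 fps and 500 at 1,000 fps. If the camera hasn't been touched since, you can also film a stopwatch before resetting it.

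3. Recalculate from the original frame counts. Latency in milliseconds is frames divided by the true fps, times 1,000. Use the confirmed rate rather than simply dividing by four, and update anything else defined in frames, such as stimulus onset, smoothing windows and the response cutoff.

4. Check every recording since Wednesday, including the short flashes. If the two conditions were filmed at different rates, correct each separately before comparing them. Look at exposure and resolution too, since changes there can affect automated movement detection.

If the rates turn out to match, count a few trials by hand from light onset to first paw movement. Normal counts would point to the script, while inflated counts with repeated images would point to frames being duplicated during export.

For future sessions, load a saved camera preset and have the script take the rate from each recording's timestamps or log. An indicator LED in view, driven by the stimulus trigger, gives every video its own timing check.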